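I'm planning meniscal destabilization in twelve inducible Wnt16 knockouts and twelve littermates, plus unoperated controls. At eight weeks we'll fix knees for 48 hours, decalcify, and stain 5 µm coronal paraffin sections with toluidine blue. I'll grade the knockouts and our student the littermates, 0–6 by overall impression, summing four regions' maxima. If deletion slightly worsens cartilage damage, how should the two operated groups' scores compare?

Each score combines the damage in the section with the reader's threshold for calling it a particular grade. Subjectivity alone is manageable, because a reader who is consistently severe with both groups largely cancels out of the comparison. Here, however, one person reads every knockout and another every littermate. The measured difference is therefore the genotype effect plus the difference between readers, and each reader also knows the genotype.

The size of that problem follows from the scale. Four regions graded 0–6 give a total of 0–24. A slight worsening might add roughly one or two points. Readers working by overall impression could easily differ by half a grade per region, which also amounts to two points, and taking maxima rewards whoever is readier to call a doubtful cleft a lesion. The bias could thus match or exceed the biological effect. Twelve mice per group will not average it away, since it recurs with every mouse.

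Unoperated controls cannot reliably correct it, because readers may agree on nearly intact cartilage yet disagree on lesions. The fixation, decalcification and staining are routine and should not favour either genotype if processed in mixed batches.

The knockouts should have slightly more true damage, but their recorded scores could be higher, equal or lower. A stricter knockout reader would exaggerate the effect, while a stricter student could erase or reverse it, and these data could not distinguish those cases. All slides should be coded and mixed by a third person, then scored independently by both readers against written OARSI criteria after calibration on a shared set. Agreement should be checked and the scores averaged per mouse. A single blinded reader for everything would also work. Only then should a modest upward shift in knockouts be expected, with considerable overlap and possibly without statistical significance.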